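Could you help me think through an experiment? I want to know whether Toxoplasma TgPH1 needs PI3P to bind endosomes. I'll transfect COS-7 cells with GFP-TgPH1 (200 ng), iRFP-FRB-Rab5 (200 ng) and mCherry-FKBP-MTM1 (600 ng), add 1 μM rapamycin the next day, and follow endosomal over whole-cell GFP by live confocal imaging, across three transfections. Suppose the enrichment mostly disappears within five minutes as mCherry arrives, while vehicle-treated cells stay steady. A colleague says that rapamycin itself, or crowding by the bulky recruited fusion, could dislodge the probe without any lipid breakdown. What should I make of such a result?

The timing is a useful starting point. An endosome 0.5 μm across has roughly a million lipids in its outer leaflet, so PI3P at around 1% amounts to ten thousand molecules. A thousand recruited phosphatases, each turning over even once every ten seconds, could clear that in about two minutes. Lipid-binding probes generally exchange within seconds, so they offer little protection. Loss within five minutes fits hydrolysis well.

Rapamycin itself would have to act through mTOR or directly on the probe. Acute mTORC1 inhibition is not expected to strip endosomes of PI3P, and there is no evident reason for the drug to compete at a PH domain. Crowding also looks insufficient. At roughly 50 nm² per complex, one to a few thousand fusions would cover about 5 to 20% of that endosome. Removing most of a small, exchanging probe would need much denser packing, and these fusions sit on flexible Rab5 tethers. Vehicle does not formally exclude either explanation, but both are unlikely, especially if modestly expressing cells also respond.

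The more relevant limit is that MTM1 also hydrolyses PI(3,5)P2, and removing PI3P cuts off that lipid's supply. PI(3,5)P2 is usually at least tenfold scarcer, and Rab5 endosomes are rich in PI3P, which favours PI3P as the ligand. A highly selective probe could nevertheless follow the rarer lipid. Either route would make binding depend on PI3P, so this affects only a claim of direct recognition.

The result should therefore be read as good evidence that TgPH1 needs PI3P, directly or as a precursor, to stay on endosomes in COS-7 cells. Recruiting catalytically dead MTM1 (C375S) with the same rapamycin dose would answer both of the colleague's objections at once, and the probe should stay put. Persistence of the probe after PIKfyve inhibition would then support PI3P itself as the ligand.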